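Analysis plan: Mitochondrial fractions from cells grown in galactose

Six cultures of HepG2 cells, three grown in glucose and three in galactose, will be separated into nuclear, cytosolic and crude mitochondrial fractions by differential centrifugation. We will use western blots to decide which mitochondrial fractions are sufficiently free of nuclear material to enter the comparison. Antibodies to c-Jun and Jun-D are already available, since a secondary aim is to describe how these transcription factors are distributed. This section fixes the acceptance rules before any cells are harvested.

Nuclear contamination will be scored with histone H3, and neither c-Jun nor Jun-D will count toward acceptance. Although both look like convenient nuclear markers, in HepG2 cells they also reside in mitochondria and bind mitochondrial DNA. They appear in mitochondrial fractions with no detectable H3, so excluding samples for a Jun band would discard good preparations. H3 is suitable because it is abundant in chromatin, while mitochondrial DNA is not packaged in histones.

For each culture, we will load 20 µg of protein from each of the three fractions, separate it by 10% SDS-PAGE and transfer it to PVDF. Starting dilutions will be 1:5,000 for anti-H3 and 1:1,000 for anti-VDAC1, which identifies the mitochondrial fraction. We expect H3 only in the nuclear lane and VDAC1 only in the mitochondrial lane.

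The nuclear lane will be read first. It must show a strong H3 band before the absence of H3 elsewhere counts as a negative result. If a mitochondrial fraction clearly contains H3, we will first try respinning it or preparing a replacement with gentler homogenization. We will retest that material before interpreting any Jun signal.

For the secondary aim, a claim of mitochondrial residence will require an independent method, because H3 tracks chromatin carryover and does not report leakage of soluble nuclear proteins. We will use immunogold electron microscopy of cryosections, count mitochondrial relative to cytoplasmic labeling in at least 50 images per factor, and compare the result with a secondary-only control. Acceptance of the fractions will not wait for this imaging.

Every mitochondrial fraction that contains VDAC1 and lacks detectable H3, alongside a strongly H3-positive nuclear lane, will enter the glucose and galactose comparison regardless of its Jun bands.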